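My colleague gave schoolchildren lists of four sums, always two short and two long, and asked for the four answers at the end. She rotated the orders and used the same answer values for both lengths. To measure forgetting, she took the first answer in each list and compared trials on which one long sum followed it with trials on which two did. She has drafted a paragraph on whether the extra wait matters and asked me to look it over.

Comparing delays at one position is standard, but here it also swaps the kind of answer being remembered. A first answer followed by two long sums always came from a short sum, whereas one followed by a single long sum always came from a long one. Children remember multi-step answers less well, although the steps finish before the holding begins. Roughly that whole cost is subtracted from her forgetting effect, and could cancel or reverse it despite the rotation and matched values.

I advised her to drop that contrast and keep only those matching on both position and own length. Scoring against each child's spoken answers, she should fit logit(recall probability) = child intercept + categorical position + session + b × own sum long + d × later long sums. If removing b pushes d toward or above zero, masking is likely. Even the adjusted d reflects interference as well as time.

Her present lists cannot also separate the influence of earlier sums. Next time, she should assign each length independently, allowing zero to four long sums.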